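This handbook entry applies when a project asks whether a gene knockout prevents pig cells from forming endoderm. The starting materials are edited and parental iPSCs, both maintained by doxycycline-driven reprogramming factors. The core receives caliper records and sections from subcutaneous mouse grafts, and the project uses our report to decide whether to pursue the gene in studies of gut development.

1. Assign at least six mice per group, because perhaps half will form tumors. Follow untreated controls for equally long.
2. Supply doxycycline at 2 mg/mL in drinking water from injection until each tumor measures almost 10 mm, subject to humane endpoints. Plan for about seven weeks, but switch by size. A fixed early date leaves slower grafts with little tissue, which could masquerade as a lineage defect.
3. Limit withdrawal to seven days. Established grafts may still require the transgenes, and roughly nine-tenths of their volume can disappear in that time. Waiting a month risks losing the evidence.
4. Record diameters daily and harvest early upon halving or shrinkage to 5 mm. Support for these timings is narrow, and edited clones may behave differently.
5. Examine histology and co-stain SOX17, βIII-tubulin and smooth muscle actin with a pig-specific marker, since morphology can miss lineages and host cells can mislead.
6. Interpret missing endoderm only when knockout tissue is ample and parental grafts show all three layers. Report badly regressed, negative samples as inconclusive.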